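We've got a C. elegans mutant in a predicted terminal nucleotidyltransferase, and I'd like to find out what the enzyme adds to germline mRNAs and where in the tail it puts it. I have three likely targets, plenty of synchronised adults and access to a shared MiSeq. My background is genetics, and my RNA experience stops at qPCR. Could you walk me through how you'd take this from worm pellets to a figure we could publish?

I'd use gene-specific 3′ adapter ligation and MiSeq amplicon sequencing, then confirm the added bases and their positions by a second method.

1. Extract at least three independent pellets each of stage-matched wild type and mutant using TRIzol and freeze-thawing, then treat with DNase. Check that the mutants have comparable germlines, and include a rescue or catalytic mutant.
2. Add a synthetic RNA with a known poly(A) tail to measure errors. Skip oligo(dT) selection, which biases tails.
3. Ligate 1 to 2 µg of RNA to a preadenylated, 3′-blocked adapter carrying a unique molecular identifier (UMI), using truncated KQ T4 RNA ligase 2 with PEG and no ATP, overnight at 16°C.
4. Reverse transcribe from the adapter. Amplify with a primer about 100 nt upstream of each poly(A) site for roughly 18 cycles, then index for eight.
5. Sequence paired 250 nt reads with about 20% PhiX.
6. Orient reads, collapse UMIs and exclude genome-templated bases.
7. Check the same RNA without gene-specific ligation-PCR, which may overstate U at the start of tails. Use ribodepleted RNA-seq for the first positions (a few dozen junction reads per target) or TAIL-seq for terminal additions. Interpret only the frequencies and positions that agree.

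Plot tail lengths, the fraction carrying U, G or C, and composition by position from each end, using biological replicates for statistics. Additions lost in the mutant and restored by rescue are your candidates, though proving direct activity takes purified enzyme.

Pilot one target first and Sanger sequence a few clones, which checks the sequencing but shares any ligation and PCR bias. If the main change is tail length, confirm it by nanopore, since MiSeq measures long A runs poorly.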